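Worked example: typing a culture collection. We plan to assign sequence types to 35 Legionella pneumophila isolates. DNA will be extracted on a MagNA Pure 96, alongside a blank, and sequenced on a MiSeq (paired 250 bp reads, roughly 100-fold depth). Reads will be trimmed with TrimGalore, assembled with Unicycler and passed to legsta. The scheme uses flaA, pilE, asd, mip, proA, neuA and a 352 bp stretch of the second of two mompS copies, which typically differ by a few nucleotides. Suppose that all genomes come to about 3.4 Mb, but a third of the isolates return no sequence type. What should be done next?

A sequence type requires an unambiguous allele at all seven loci. Genomes of 3.4 Mb at 100-fold depth suggest that extraction and sequencing worked, so the likely failure is at one locus. The two mompS copies are nearly identical, and the repeated region is longer than a 250 bp read. Unicycler can collapse them, mix their variants or break the contig there, leaving legsta with a missing or ambiguous allele. More depth with the same library is unlikely to fix this, and the untyped isolates should not be assumed to be new types.

First inspect the locus-by-locus output, expecting six good calls and a failed mompS. Then retype from the reads with a tool such as el_gato, which uses read pairs anchored in flanking sequence to identify the correct copy. Do this for all 35 isolates, because a collapsed assembly can also yield a plausible but wrong allele. Resolve any remaining cases by copy-specific PCR and Sanger sequencing, or with long reads, and submit only confirmed new alleles or profiles as novel.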